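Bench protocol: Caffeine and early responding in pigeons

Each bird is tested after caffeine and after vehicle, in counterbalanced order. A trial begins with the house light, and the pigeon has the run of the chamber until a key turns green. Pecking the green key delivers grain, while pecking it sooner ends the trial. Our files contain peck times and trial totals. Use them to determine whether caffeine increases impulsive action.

The usual approach counts completed early responses, and its flaw is that, in tasks requiring a held position, it overlooks animals that withdraw and return before the cue. Our pigeons hold no position, so the standard count applies.

1. Tally trials ended by an early peck, because these are the task's failures to wait.

2. Divide by trials presented for each bird and treatment, since session totals can vary.

3. Compare caffeine with vehicle within birds, because each serves as its own control.

4. Review completed trials and latencies, since motivational or motor changes also affect pecking.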